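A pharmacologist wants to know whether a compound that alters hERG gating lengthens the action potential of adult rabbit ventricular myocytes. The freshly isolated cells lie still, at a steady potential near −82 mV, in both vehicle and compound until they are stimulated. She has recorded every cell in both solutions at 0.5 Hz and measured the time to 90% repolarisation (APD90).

Compare the paced values directly. Average at least ten consecutive stable beats per solution, subtract vehicle from compound for each cell, and estimate the mean change, allowing for cells from the same animal.

Pacing can conceal an APD difference in spontaneously beating cells, probably because the stimulus arrives before their diastolic voltages drift apart. Such cells need their unpaced beats analysed too. These myocytes, however, rest at the same steady voltage in both solutions, so there is no drift to interrupt. The slow rate has also excluded no cells. The ordinary comparison stands.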